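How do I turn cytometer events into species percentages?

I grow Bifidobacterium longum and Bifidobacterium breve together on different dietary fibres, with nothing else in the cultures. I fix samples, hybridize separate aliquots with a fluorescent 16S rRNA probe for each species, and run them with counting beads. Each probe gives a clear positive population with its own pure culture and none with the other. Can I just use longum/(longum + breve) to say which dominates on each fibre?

You can once you have shown that the two counts account for the cells in that sample. Pure-culture controls establish that a probe can bind the right organism. In a mixture, some of its targets may still fall below your gate. Your formula drops those cells and exaggerates the species that labels better.

1. Hybridize a third aliquot of every sample with a Bifidobacterium genus probe, using the same fixed suspension. Do not settle for spot checks, since the loss may come and go between cultures.

2. Use the beads to obtain cells per millilitre, excluding debris and aggregates consistently. Call longum A, breve B and the genus count G.

3. Run replicate genus aliquots to find how much disagreement handling and counting produce.

4. For each sample, report A/G, B/G and the unassigned fraction, 1 − (A + B)/G.

5. If A + B equals G within replicate variation, go ahead with your formula. If it is clearly above G, check for cross-hybridization or a dim genus probe.

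6. If it is below G, give longum a range from A/G to 1 − B/G. Suppose the species probes accounted for 35% and 15% of G. Your formula would say 70% longum, although half the cells are unidentified and the answer could be 35% to 85%. Dominance requires a lower limit clearly above 50%.

7. Leave the unassigned cells unallocated. To attempt a correction, measure the species-to-genus count ratio in several pure cultures of each organism and divide A and B by their respective ratios. Accept this only if the ratios are steady and the corrected total agrees with G. Failing that, publish the ranges and consider probes for a different stretch of the rRNA.

The limits follow from arithmetic and are not a validated assay, so try them on mixtures of known composition. They break down if a third Bifidobacterium gets in or the genus probe labels your two unequally. For old samples with nothing left for a genus tube, report only which species were detected.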